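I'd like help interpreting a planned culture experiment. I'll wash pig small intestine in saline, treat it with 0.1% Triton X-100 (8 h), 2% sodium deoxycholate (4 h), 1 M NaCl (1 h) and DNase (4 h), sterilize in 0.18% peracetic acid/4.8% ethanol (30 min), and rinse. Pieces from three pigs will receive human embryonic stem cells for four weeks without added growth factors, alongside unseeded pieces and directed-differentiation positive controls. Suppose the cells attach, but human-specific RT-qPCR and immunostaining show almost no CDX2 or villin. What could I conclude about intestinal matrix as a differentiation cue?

The first thing I'd ask is whether the processed tissue still represents intestinal matrix, since a ruined scaffold would make a negative result uninformative. These treatments were developed for soft, collagen-rich tissues, and deoxycholate with DNase and dilute peracetic acid are established treatments for intestine itself. They rely on a wall thin enough to penetrate and rinse, and on a structural matrix that stays insoluble while cells dissolve. Pig intestine has both properties. You will lose some glycosaminoglycans and bound growth factors, but collagen, much of the laminin and fibronectin, and the general architecture should survive. It would take wholesale loss to invalidate the experiment, which is unlikely with these exposures. Partial loss just means your conclusion applies to decellularized matrix.

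Residual detergent or acid could also leave cells attached but too unhealthy to differentiate. Serious carryover would usually show up as poor attachment or early death, so viable cells and good human housekeeping signals at four weeks would dispose of that concern. Your positive controls will show that the line can differentiate and the assays work, while the unseeded pieces account for residual pig signal.

Biologically, the negative result is what I would expect. Pluripotent cells normally need strong Activin/Nodal signalling to become definitive endoderm, followed by WNT and FGF to acquire intestinal identity. Adult matrix offers adhesion and support, but is unlikely to supply that timed sequence.

You could therefore conclude that this decellularized intestinal matrix supports attachment but is not sufficient to direct human embryonic stem cells to intestinal epithelium in four weeks without added factors. That leaves open whether it helps cells already committed to the lineage. I would stain for OCT4, SOX17 and FOXA2 to see whether the cells stayed pluripotent or reached endoderm, then seed CDX2-positive hindgut cells or intestinal organoids on the same scaffolds to test for a supporting role.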